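Picture a fitted free energy curve that wiggles between neighbouring simulation points. The modeller has pinned the noise at the measured sampling error, leaving no room for imperfections in the model. The fit must explain those somehow, so it makes the curve less smooth.

Now picture people recalling where a dot was in a photograph. Their memories drift toward certain regions. Tell a model beforehand how many attracting points to find, and it may merge neighbouring regions and misplace them. In both cases, something decided in advance bends whatever remains adjustable.

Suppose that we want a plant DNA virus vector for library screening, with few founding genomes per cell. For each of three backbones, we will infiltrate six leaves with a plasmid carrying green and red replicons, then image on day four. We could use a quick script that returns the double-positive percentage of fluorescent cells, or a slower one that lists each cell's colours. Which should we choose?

Ask what the quick route decides in advance. To turn one percentage into founders, you must supply the colour share, normally a half. That is your pinned noise, your preset count, and founder number is what bends. It bends downward, because imbalance makes mixed cells scarce. Thirty percent doubles means 1.2 founders with even shares, but 3.6 with a 10% minority. You could pick your most lopsided backbone, believing it had the fewest founders.

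So take the slower script. One plasmid delivers both colours, but one of them can contribute as little as 13–32% of founders. For each leaf, tally green-only cells, G, red-only cells, R, and doubles, B. Calculate ln(1 + B/R) for green and ln(1 + B/G) for red, and rank your backbones on the sum.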